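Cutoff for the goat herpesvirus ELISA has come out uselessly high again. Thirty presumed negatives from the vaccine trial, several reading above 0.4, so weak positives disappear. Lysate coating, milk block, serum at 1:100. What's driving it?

My bet is antibody against cell or calf serum proteins in the lysate, especially if those goats received a culture-grown vaccine or placebo. Run the high sera, a few low ones and a known positive on infected and matched mock lysate, including blocked uncoated wells and no-serum wells.

- If both lysates read high, it's host or medium reactivity. Subtract each serum's mock reading, or preabsorb with mock lysate. Fall back on purified virus or recombinant glycoprotein.
- If only infected lysate reads high, suspect real antibody from vaccination, natural infection or colostrum. Check histories and pre-trial bleeds, and confirm by neutralisation before excluding those goats.
- If uncoated wells read high with serum, it's sticky or binding the milk. Try 1:200 to 1:400, 0.05% Tween 20 and a different blocker.
- If no-serum wells read high, your anti-goat conjugate is probably recognising bovine IgG in the milk, though that would lift every well. Switch to 1% fish gelatin or a protein-free block.

Then rebuild the cutoff using unvaccinated, unchallenged goats that are independently confirmed negative. Carry a weak positive through every change so you can see whether separation actually improves.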